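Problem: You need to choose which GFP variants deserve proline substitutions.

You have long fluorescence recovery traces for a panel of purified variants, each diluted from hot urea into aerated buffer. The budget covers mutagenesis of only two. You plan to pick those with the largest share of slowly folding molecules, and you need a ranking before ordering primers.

Separate maturation from folding before ranking. Even unreduced preparations can gain 10–20% of their recovery from chromophore maturation, near 0.02 min⁻¹ for GFP, which could make you target the wrong variants.

Fit three exponentials with free rates, numbering them from fastest to slowest. For every variant, also denature with 5 mM dithionite, dilute into aerated buffer lacking dithionite, and fit one exponential to the reoxidation. Where this rate matches the third, exclude amplitude A3 and rank by A2/(A1 + A2). Where they differ, investigate aggregation or trapped intermediates before ordering.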